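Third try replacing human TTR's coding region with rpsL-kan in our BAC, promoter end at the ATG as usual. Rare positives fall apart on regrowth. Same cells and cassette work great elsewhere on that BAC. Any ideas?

Flip the cassette. At human TTR, rpsL-kan pointing in the gene's direction can make the BAC unstable in E. coli, while the opposite orientation can be stable. The cause is unknown, though transcription running into neighbouring sequence could select for rearrangements. Keep the same homology arms and swap their priming ends, putting the promoter end at the stop codon, and re-pair your junction primers to match. The cassette's orientation won't matter once it is replaced, but your final insert must still point in the gene's direction.

Next most likely is a repeat in or near an arm, allowing misintegration or deletion. Run the region through RepeatMasker, check the arms against the whole BAC, and move or lengthen them if needed. The positives could also be mixed colonies, so restreak twice on chloramphenicol plus about 15 µg/ml kanamycin, with Red uninduced, or retransform their DNA into fresh streptomycin-resistant cells.

To tell these apart, run both orientations side by side with your working site as a control. Check both junctions and loss of the original sequence, then digest before and after regrowth and confirm streptomycin sensitivity. Rescue by flipping points to orientation, recurring deletions in both orientations suggest repeats, and a persistent wild-type band suggests a mixture. Grow at 30°C and pick small colonies too, since large ones may be escapees.

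If both orientations fail, add a terminator at each end or use galK in SW102. You could also insert your final sequence directly with FRT-flanked kanamycin, if a scar is acceptable.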